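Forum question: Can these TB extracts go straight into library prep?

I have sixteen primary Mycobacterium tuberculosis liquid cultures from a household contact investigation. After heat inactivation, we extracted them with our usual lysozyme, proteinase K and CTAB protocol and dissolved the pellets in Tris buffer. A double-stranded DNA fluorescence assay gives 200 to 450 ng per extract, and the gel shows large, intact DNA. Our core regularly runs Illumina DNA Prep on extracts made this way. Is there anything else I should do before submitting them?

Best answer: Submit them as usual.

Extra work is called for when the DNA comes from a diagnostic lysis reagent that you have not tried with your library kit. Alkali separates DNA strands, and tagmentation needs double strands, so those reagents raise a fair question that chemistry alone does not settle. GenoLyse extracts can sequence about as well as CTAB extracts after ethanol precipitation and bead clean-up, whereas Xpert sample buffer extracts can show plenty of DNA and still fail. Each such reagent needs a PCR screen and a few pilot libraries.

Your cells were lysed with enzymes and detergent, and the DNA was purified with CTAB. There was no alkaline lysis, and your core already makes libraries from this preparation. You have no new reagent to qualify and no reason to precipitate again.

Use your fluorescence readings to set the input, and choose the PCR cycle number that the library kit specifies for that amount. Check library concentration and fragment size before pooling, then review mapping and depth as you would for any run.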